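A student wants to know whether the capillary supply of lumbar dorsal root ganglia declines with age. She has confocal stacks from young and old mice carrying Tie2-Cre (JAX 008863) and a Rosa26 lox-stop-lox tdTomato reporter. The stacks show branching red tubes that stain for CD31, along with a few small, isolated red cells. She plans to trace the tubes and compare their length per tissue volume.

The driver is Tie2-Cre, and that determines what can be red in these stacks. A cell fluoresces if its stop cassette was excised at any time, either in that cell or in an ancestor. The image therefore sums every lineage that has experienced Cre activity:

Red signal = endothelium + blood lineages + other recombined cells.

With constitutive Cdh5-Cre (JAX 033055), the last term would be expected to include nearly all neurons in the ganglion, probably because the promoter switches on briefly during sensory development. Their cell bodies would inflate red area, and their axons could inflate traced length.

Tie2-Cre spares dorsal root ganglion neurons, so that neuronal contribution drops out. The blood lineage term remains and plausibly accounts for the small, isolated cells, which tube tracing already excludes. What is left is endothelium, as the CD31 staining confirms.

The student can proceed as planned. She should trace the tubes with the same settings in both groups, divide total length by sampled volume, average within each mouse, and compare ages using mice as the replicates.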